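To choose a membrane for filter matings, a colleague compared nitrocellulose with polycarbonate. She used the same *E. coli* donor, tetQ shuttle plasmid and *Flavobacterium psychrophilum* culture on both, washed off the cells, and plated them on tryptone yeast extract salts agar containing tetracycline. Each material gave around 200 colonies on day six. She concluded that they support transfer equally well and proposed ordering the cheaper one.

Growth on these plates can come from transconjugants or from recipients that tetracycline failed to suppress. The latter can number hundreds by days 6–7, so equal counts could occur even if neither membrane supported transfer.

Before ordering, she should substitute aac(6′)-aph(2″) for tetQ and compare again using 10 µg/mL gentamicin, where transconjugants take about 3–4 days. Evidence across strains is thin, so each membrane needs a matched mating with plasmid-free donor. Counts become comparable once those controls remain bare and restreaked colonies yield plasmid.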